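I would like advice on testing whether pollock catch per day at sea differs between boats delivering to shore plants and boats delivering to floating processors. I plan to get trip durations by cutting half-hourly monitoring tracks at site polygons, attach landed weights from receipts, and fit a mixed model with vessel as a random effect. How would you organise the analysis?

Recover the unrecorded deliveries before calculating any catch rate. At each plant and processor, tune thresholds on distance, speed and time between positions, and combine them to infer calls.

About one pollock trip in eight can lack an in-port position at its beginning or end, probably chiefly owing to reporting gaps. When polygons miss a call, one landing may be divided by two trips' time. Uneven misses between delivery types could create or mask your difference.

Zone each site separately, tracking processor relocations. Use 10 nautical miles where boats come only to deliver, and less near grounds or traffic. Complete missing end ports from receipts, checking dates. Where that implies impossible speed, use the port nearest the last position before the gap.

Next add dock travel, by linear extrapolation for small zones or mean gap-free transit time, by site and direction, for large ones.

Such durations generally agree with observers' across the fleet. Review trips under 12 hours and gaps over four, then match each landing to its rebuilt trip and fit your model.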